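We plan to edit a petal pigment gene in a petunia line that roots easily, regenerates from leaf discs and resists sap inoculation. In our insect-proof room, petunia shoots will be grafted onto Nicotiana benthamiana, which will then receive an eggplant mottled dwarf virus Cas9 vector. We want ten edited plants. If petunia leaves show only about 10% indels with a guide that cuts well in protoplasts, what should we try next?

Best answer: Your layout assumes that cargo accumulates wherever the sap is expected to flow. But an agent that multiplies after arrival also depends on how widely it establishes itself, so the direction of transport can be a poor guide to the final dose.

Your petunia shoot is the presumed sink, and it may be the worse place for editing. Tobacco gets about three times more editing from this vector as the rootstock than as the scion, probably because it becomes more extensively infected. That evidence is thin, and for petunia it is only a reason to check before blaming the host.

Run both orientations with the same guide. For the new one, keep several leaves and buds on a petunia stock, insert an N. benthamiana scion, heal for seven days, and inoculate two scion leaves. Sequence young, symptomatic petunia leaves and choose by measured editing.

Then culture generously. In tobacco, the edited share of regenerants is about half the leaf frequency, apparently because infected cells regenerate poorly. If petunia behaves similarly, leaves at 40% would require about fifty regenerants for your ten, plus a margin. Genotype an early batch to find out.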